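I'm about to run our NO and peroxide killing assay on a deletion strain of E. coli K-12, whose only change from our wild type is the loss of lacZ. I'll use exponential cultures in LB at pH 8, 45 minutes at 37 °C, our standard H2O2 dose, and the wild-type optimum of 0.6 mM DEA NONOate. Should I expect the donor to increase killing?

Whenever a dose passes from parent to mutant, I ask whether the mutation removes the reason that dose was best. If it does, a weaker, contrary effect of the same agent can come to the surface. In catalase mutants, for instance, 0.6 mM donor has no catalase left to inhibit, and its protective action, possibly due to iron binding, can cancel the sensitization that comes from blocked respiration.

Your deletion removes β-galactosidase and leaves both catalases in place. The donor will still inhibit about 95% of their activity, so the benefit of the high dose remains. Catalase-proficient K-12 cells are sensitized by this dose under just the conditions you describe.

Expect substantially fewer survivors with both agents than with peroxide alone, much as in the parent, and run the assay as written.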